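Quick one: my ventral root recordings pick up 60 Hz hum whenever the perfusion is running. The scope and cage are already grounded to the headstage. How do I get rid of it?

Most likely the saline in your perfusion lines is acting as an antenna, carrying mains noise into the cage and straight to the bath. The other candidates are the pump or inline heater, a poor bath reference, or a leak creating a second path to ground.

To tell them apart, put the electrode in the bath and watch the trace. Stop the flow with everything still powered, unplug the pump and heater in turn, then lift the inlet and outlet out of the bath one at a time.

- If lifting the inlet helps, put a drip chamber just inside the cage to break the fluid column, and keep the tubing after it short. Wrap any exposed length in foil connected to your common ground.
- If lifting the outlet helps, make sure the waste drips into its flask from above the liquid, and set the suction tip to draw a steady mix of air and saline.
- If unplugging a device helps, move it and its power cable away from the headstage, plug it into the amplifier's power strip, and try one wire from its chassis to your ground point. Leave its safety earth connected.
- If the hum follows the bath level, rechloride or replace the reference and keep it fully submerged near the recording tip.
- If there is saline or salt crust under the chamber, rinse, dry and reseal it.

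Check your suction seal too, and if you record differentially, try a reference pipette of similar tip size, since matched impedances reject hum much better.

If it persists, switch to gravity feed with the reservoir inside the cage, or pause the flow for short recordings. A Hum Bug or offline line subtraction will handle what remains. For burst timing, a bandpass of about 300 Hz to 3 kHz removes most of the hum, though higher harmonics can still get through.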